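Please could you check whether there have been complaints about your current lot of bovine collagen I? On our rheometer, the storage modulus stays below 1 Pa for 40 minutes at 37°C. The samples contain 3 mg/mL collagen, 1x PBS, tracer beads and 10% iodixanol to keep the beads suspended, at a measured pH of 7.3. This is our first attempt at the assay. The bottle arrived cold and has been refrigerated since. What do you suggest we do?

I can't access complaint records here, so please send the supplier's technical support your lot number and rheometer trace and ask them to check. The likeliest cause, though, is the iodixanol. It inhibits the fibril formation that sets collagen I, and as little as 3% can keep it liquid at 37°C. The collagen is undamaged and can gel once the iodixanol is dialyzed out, but a fresh mix without it is easier. Your pH, salt and storage sound right.

The quickest test is to prepare three 200 µL samples on ice, all at 3 mg/mL in 1x PBS at pH 7.3: collagen alone, collagen with beads, and your full mixture. Incubate at 37°C, then check for cloudiness and tilt the tubes at 30, 60 and 120 minutes. Trust the tilt most, since iodixanol also reduces scattering.

- If only the full mixture stays liquid or sets late, iodixanol is responsible. Omit it, since it's unclear how low you would need to go for normal gelation. Polystyrene beads of 1 µm or less barely settle over this period, so you may not need it.
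- If all three gel, look at the timing and measurement. Pepsin-treated bovine collagen can take an hour or more and forms soft gels, so record for two hours. Try a 40 to 50 mm plate, a 0.5 mm gap, 1% strain and 1 rad/s. Load cold, skip preshear and use a solvent trap. A visible gel with a low reading suggests slip or insufficient torque, so use roughened or larger plates.
- If both samples containing beads fail, wash the beads in PBS to remove surfactant, or switch to PEG-coated ones, and retest without iodixanol.
- If none gels, repeat with fresh PBS and NaOH, ideally beside another collagen lot. A second failure of plain collagen is good grounds to request a replacement.

For your next rheometer run, measure plain collagen first to establish a baseline. You should see a lag followed by a clear rise in storage modulus, typically to tens of pascals or more. If you need larger beads, prewarm the plate or let the mixture approach the end of its lag phase before loading, so they have less time to settle. Keep that timing consistent, because temperature history affects the final stiffness.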